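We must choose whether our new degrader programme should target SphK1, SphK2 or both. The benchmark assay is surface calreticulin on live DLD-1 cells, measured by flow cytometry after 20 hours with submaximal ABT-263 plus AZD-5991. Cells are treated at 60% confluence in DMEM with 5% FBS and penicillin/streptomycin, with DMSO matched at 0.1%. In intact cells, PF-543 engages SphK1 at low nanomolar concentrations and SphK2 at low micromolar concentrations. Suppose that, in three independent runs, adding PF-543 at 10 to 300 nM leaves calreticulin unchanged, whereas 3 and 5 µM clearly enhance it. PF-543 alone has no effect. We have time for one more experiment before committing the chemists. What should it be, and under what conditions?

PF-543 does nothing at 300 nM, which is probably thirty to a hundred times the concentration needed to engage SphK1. So the enzyme is very likely blocked, and the question is whether its product has gone. Serum typically holds sphingosine-1-phosphate at hundreds of nanomolar, which leaves perhaps tens of nanomolar in 5% FBS. Its receptors respond in the low nanomolar range, and the medium's volume dwarfs that of the cells. The outside pool could plausibly keep survival signalling going with SphK1 switched off.

These rough figures cannot show that masking happens, nor explain why micromolar drug would overcome it. They do show that a negative result in this medium is weak evidence against SphK1, whether it comes from an inhibitor or a knockout.

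I would therefore rerun the full PF-543 dose range in 5% delipidated FBS, with and without the BH3 mimetics, reading live cells at 20 hours. My two precautions are a matched ordinary-serum arm and a second, weaker stimulus dose in case lipid removal pushes the response to its ceiling.

If about 100 nM raises calreticulin above stimulus alone, choose SphK1, recognising that S1P-rich tissues may behave differently. If only micromolar doses work even then, SphK2 or an off-target effect becomes more credible. I am fairly confident this is the most informative test, and would leave the isoform unassigned until it is done.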